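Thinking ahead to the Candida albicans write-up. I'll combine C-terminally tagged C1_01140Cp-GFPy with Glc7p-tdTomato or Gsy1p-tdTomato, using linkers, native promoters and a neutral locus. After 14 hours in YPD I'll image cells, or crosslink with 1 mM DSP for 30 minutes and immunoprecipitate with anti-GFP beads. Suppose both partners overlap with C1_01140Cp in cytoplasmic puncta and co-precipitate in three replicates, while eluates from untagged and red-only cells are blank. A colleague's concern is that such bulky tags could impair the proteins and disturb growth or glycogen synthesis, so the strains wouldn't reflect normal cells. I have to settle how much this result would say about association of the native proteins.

The tags add bulk and could reduce enzyme activity or mask a targeting site. To overturn the conclusion, however, they would have to create association with two different partners, whereas steric interference usually weakens binding. Linkers and native promoters further limit the risk, and the neutral locus avoids disrupting neighboring genes. GFP has little affinity for tdTomato, which pairs internally, so tag-driven clustering is unlikely.

The beads and antibody could capture red protein themselves, but blank red-only eluates argue against that. Fourteen hours in YPD favors glycogen accumulation, a natural setting for these proteins. DSP and its solvent can stress cells, and DSP links nearby lysines, preserving neighbors as well as direct partners through lysis and washing. Yet the puncta appear without it, so crosslinking cannot have created the overlap. A shared glycogen particle could bridge the proteins, but that would still be physiological association.

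The result would therefore be good evidence that C1_01140Cp associates with Glc7p and Gsy1p, very likely in native form too, without establishing direct contact or a single three-protein complex. Comparing growth and iodine staining with the parent would cheaply address the colleague's concern, but the association claim need not wait for it.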